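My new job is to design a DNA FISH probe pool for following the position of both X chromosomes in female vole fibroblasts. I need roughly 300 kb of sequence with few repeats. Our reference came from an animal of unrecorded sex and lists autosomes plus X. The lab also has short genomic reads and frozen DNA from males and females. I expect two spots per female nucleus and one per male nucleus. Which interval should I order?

My expected spot counts rest entirely on the label X. If the reference animal was male, its Y sequence could have been filed under another chromosome. Tree shrew TS_3.0 lists no Y either, and more than a megabase of its X is missing from females, probably because it is really Y. That doesn't show our vole assembly is wrong, but a probe specific to such a block would leave female nuclei blank.

I can check with the reads we have. I'll tile each possible interval with windows, calculate depth without dropping zeros, and express it relative to that animal's autosomes. Then I'll take the female-to-male ratio for each window, since one figure for the whole X would bury a local problem.

I want values near two. Values near one suggest autosomal or pseudoautosomal sequence. Below about 0.3 is my opening threshold for candidate Y, to be confirmed by male-specific PCR. Merely topping 0.3 isn't enough, because mismapped reads can give real Y some female depth. I'll buy the pool for an interval that stays close to two throughout.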